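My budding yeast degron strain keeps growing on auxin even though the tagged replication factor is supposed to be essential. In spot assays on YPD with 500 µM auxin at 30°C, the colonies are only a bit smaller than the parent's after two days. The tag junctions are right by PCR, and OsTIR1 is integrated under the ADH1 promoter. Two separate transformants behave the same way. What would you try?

My best bet is incomplete depletion, since many replication factors support growth at a small fraction of their normal level. I would blot for the tagged protein at 0, 30, 60 and 120 minutes after adding fresh 1 mM IAA, alongside a working degron strain if you can borrow one.

If the protein drops but a trace remains, strengthen the system. Try 1 to 2 mM IAA or NAA with the parent as a toxicity control, and try synthetic medium, whose lower pH helps uptake. The more dependable fixes are GAL1-driven OsTIR1, induced an hour or two before auxin, or a Tet-off promoter on the target to stop synthesis too.

If it doesn't drop, check OsTIR1 expression and sequence the fusion, because junction PCR won't establish the reading frame. Also test for a remaining untagged copy, which a tag blot would miss. If all that is fine, move the degron to the other terminus.

If it disappears quickly, release G1-arrested, depleted cells into auxin and follow DNA content by flow cytometry. You may already have a usable first-cycle block that a two-day spot assay hides.

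If you do rebuild, I would combine promoter shutoff with OsTIR1(F74G) and 1 to 5 µM 5-Ph-IAA.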